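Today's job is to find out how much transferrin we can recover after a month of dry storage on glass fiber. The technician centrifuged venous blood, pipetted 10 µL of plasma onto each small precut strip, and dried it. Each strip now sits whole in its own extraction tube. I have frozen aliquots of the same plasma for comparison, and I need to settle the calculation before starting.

Do I need to trim anything? Position matters when whole blood separates along a strip and only part of the plasma zone is sampled, since the band beside the red cells yields extra protein per area. Here the centrifuge did the separating, and the entire measured volume is in the tube. There is no red-cell edge, and wherever the protein settled, it enters the extraction. I will extract each strip whole, divide the measured transferrin amount by 10 µL, and express that concentration as a percentage of the frozen aliquot's.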